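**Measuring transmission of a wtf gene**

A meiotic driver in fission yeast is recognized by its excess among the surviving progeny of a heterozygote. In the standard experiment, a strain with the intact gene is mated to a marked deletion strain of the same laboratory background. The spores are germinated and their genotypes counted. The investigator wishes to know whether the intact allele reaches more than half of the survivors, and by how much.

A common background does not ensure identical wtf genes. Gene conversion in a routine cross can give a paralog part of the driver's sequence, making it an antidote. Such a suppressor weakens drive when one parent carries it and can conceal drive when both do.

Before mating, therefore, sequence the closest paralogs in full from both actual parents, beginning with antidote-only genes and using unique flanking primers. Look for driver-derived tracts, especially in the last exon. Replace suspect stocks or delete the locus in both. Since sequence only suggests suppression, compare crosses with and without the allele.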